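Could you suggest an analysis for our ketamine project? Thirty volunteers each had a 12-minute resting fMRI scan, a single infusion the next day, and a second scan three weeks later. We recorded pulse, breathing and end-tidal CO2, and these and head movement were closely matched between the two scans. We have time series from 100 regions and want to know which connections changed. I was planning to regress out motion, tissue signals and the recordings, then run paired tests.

Your plan is suitable. Extra care is needed when people are scanned while ketamine is acting. It then alters circulation and can alter breathing and movement, adding spatially structured artefacts that survive ordinary regression and resemble increased connectivity. In that setting, removing noise with independent component analysis can turn mostly increases into mostly decreases, so one compares pipelines with and without it.

Your second scan came three weeks after dosing, when the drug had long cleared, and physiology and movement matched. There is no acute drug effect to load one scan with extra artefact, so go ahead as usual.

1. Realign and register both scans in the same way. Inspect the images and apply the same motion exclusion rule to both visits.

2. Build one nuisance model per run. Include 24 motion terms, meaning the six realignment parameters, their derivatives and the squares of both. Add white matter and cerebrospinal fluid signals, cardiac and respiratory phase terms, heart rate, respiratory volume and end-tidal CO2.

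3. High-pass the data and regressors identically at 0.01 Hz, then remove all the regressors in a single fit.

4. Correlate the residual time series for every pair of regions. Your 100 regions give 4,950 connections.

5. For each person and connection, calculate atanh(r_followup) − atanh(r_baseline). Test these differences against zero across volunteers, controlling the false discovery rate over all connections.

6. Report the increases and decreases with effect sizes, together with the motion and physiological summaries for each visit.

Describe the outcome as BOLD connectivity change at three weeks under this clean-up. Since everyone received ketamine, mention that elapsed time and familiarity with the scanner could also contribute.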